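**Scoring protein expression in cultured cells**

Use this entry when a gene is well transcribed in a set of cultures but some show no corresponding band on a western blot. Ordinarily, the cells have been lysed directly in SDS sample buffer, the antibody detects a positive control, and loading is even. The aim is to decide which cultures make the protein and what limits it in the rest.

Compare lysis with and without 300 mM NaCl before studying translation or degradation. Even at 4%, SDS can leave a scarce protein undetected, and a housekeeping band will not warn you.

1. Prepare two otherwise identical sample buffers, one containing 0.6 mL of 5 M NaCl per 10 mL final volume. Never substitute KCl, which precipitates the detergent.
2. Halve each washed culture and process one half in each buffer with the same sonication and heating. Include the positive control, since it may be underreported too.
3. Load matching cell numbers on one gel. Integrate entire unsaturated bands against the loading control, as salt may alter their shape.
4. Switch all samples to salt if the gain repeats, and establish specificity by knockdown. A specific band means that the culture makes some protein.
5. Stay with standard buffer if nothing improves, and score blanks as undetectable in these conditions. The benefit is known only qualitatively, for one protein.
6. Perform any inhibitor treatments or chases with the better buffer, because changes below the detection limit cannot be read.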